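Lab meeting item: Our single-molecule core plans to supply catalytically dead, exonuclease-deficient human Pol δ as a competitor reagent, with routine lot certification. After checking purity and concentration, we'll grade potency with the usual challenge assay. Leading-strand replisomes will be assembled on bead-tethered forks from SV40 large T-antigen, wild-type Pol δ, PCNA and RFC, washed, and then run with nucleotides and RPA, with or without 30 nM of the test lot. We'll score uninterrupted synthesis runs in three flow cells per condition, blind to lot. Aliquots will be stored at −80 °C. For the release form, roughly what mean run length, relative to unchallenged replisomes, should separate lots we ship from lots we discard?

Before we pick a number, we need to ask what ends a run in each arm. We assemble the replisomes, wash, and supply only nucleotides and RPA, so there is no free wild-type Pol δ. In the unchallenged arm, uninterrupted synthesis lasts until the resident polymerase leaves or the fork stalls. If we add a dead polymerase that captures vacated primer ends, it acts only after the run we are scoring has finished. An excellent lot and a denatured lot would then both give a ratio near one.

Could the competitor cut a run short? It would have to displace a working polymerase, or take the primer during a brief release while the resident enzyme remains tethered. Such exchange occurs in some replisomes, and PCNA has three binding sites, so we can't exclude it. But our Pol δ is held by PCNA and may be further stabilized by T-antigen, and nothing stated shows that 30 nM competitor drives exchange here. The challenge is a usual test of replisome stability, which doesn't establish that it measures competitor potency.

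Our other safeguards don't close that gap. Blinding and three flow cells address bias and noise, but cannot create a difference between good and bad lots. Purity and concentration won't tell us whether the protein binds DNA and PCNA. Worse, if we demand shorter runs, we might discard good lots and favor one carrying an inhibitory contaminant.

We need the dead and active enzymes to compete for the same vacant primer ends. We can arrange that by premixing a fixed amount of wild-type Pol δ with a titration of the test lot, adding PCNA-loaded primed DNA, and measuring extension. A functional lot should suppress synthesis as its share of the polymerase rises.

So we shouldn't put any run-length cutoff on the form, because the risk that it cannot distinguish potent from inactive protein is too high. We'll certify by primer-extension competition, setting the acceptable half-inhibitory concentration from repeat measurements of a reference lot.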